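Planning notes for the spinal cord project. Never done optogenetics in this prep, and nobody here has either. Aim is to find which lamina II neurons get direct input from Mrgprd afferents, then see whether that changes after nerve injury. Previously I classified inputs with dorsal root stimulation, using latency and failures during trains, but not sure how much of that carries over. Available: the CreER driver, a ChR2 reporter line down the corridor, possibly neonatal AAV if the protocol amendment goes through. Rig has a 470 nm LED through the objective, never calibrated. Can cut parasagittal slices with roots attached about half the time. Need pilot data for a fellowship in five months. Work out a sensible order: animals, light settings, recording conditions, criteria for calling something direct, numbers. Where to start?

I'll start by crossing the CreER driver to the reporter this week, since breeding and induction will take about ten weeks. AAV is my fallback for weak expression.

1. While waiting, I'll measure power under the objective, divide by illuminated area, check timing with a photodiode and practise on spare mice.
2. I'll give tamoxifen around weaning (roughly 75 mg/kg daily for five days), wait two weeks and check overlap with IB4. Labelling must precede injury, which could alter Mrgprd expression.
3. I'll record at -70 mV and constant temperature, using potassium gluconate and biocytin for firing pattern and morphology. Rootless slices will do, because cut terminals still respond.
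4. I'll start with 1 to 2 ms flashes every 20 to 30 seconds, spanning about 0.5 to 10 mW/mm², then fix the intensity.
5. My train criterion transfers poorly, since ChR2 desensitisation and depression make even direct inputs fail. Reliable responses with jitter under about 1 ms count as putatively direct. Recovery in 1 µM TTX plus 100 to 500 µM 4-AP confirms that, while failed rescue is inconclusive. Reporter expression can give later onsets than AAV without adding jitter, probably because axons reach threshold more slowly, so I'll take my latency range from confirmed cells and keep it separate for each route.
6. I'll aim for 20 to 30 cells from five naive mice by month four, then three or four each of injured and sham, recording within the injured territory and analysing by animal.

If time runs short, the naive map is enough pilot data.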